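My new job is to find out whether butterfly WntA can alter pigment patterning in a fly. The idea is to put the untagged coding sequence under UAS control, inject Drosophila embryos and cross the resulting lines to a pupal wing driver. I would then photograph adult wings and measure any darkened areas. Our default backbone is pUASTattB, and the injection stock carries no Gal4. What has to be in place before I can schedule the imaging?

First I need living founders. Even driverless, untagged fly Wg, Wnt2, Wnt4, Wnt6 and Wnt10 in pUASTattB can kill injected animals, probably through promoter leak. Cooling, dilution and further injections then get nowhere. Some labs do obtain working Wg lines that way, so I need my own counts.

pJFRC81-Insulated-GGA at ZH-86Fb delivers lines for all seven fly Wnts, though a butterfly ligand could behave differently. I'll follow 200 to 300 injected embryos beside a matched GFP control, and redesign if WntA kills far more larvae or pupae and leaves no founders. I'm starting with that insulated vector and site.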